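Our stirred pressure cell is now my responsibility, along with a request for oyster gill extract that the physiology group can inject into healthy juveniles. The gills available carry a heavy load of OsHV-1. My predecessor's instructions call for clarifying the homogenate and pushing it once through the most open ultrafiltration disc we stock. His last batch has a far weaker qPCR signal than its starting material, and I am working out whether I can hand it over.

A large fall in viral genomes can leave lethality almost unchanged. Hollow fibres rated at 750 kDa can leak around 5% of OsHV-1 despite its size, and that remainder can kill injected oysters about as well as the feed. My discs have nominal ratings too.

I will therefore try 500 kDa, calculate copies per injection as concentration times volume, and compare survival in susceptible juveniles given filtrate, feed or seawater. If the filtrate kills, I go tighter. That cutoff is unproven for discs, so nothing leaves my bench untested.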